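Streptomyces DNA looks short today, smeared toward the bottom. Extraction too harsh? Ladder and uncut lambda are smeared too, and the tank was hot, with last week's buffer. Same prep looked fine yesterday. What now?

Blame the gel run first, and don't re-extract yet. The ladder and lambda never went through your extraction, and the same prep looked fine yesterday. Exhausted or evaporated buffer and a hot tank can smear everything, so today's gel tells you little about your DNA.

Empty and rinse the tank, then cast a new 0.7% gel using the same fresh 1× TAE that you run it in. Check the dilution, since overly concentrated buffer draws more current and heats up. Cover the gel by only a few millimetres and run at about 3 to 4 V per cm between the electrodes for 60 to 90 minutes. Load 50 to 100 ng each of your prep and uncut lambda beside the ladder. Heating the lambda at 65°C for five minutes and chilling it separates its sticky ends for a cleaner band. Keep your stock at 4°C meanwhile.

If the controls are sharp and your DNA sits as a tight band near lambda, carry on with it. An ordinary gel compresses everything above roughly 20 kb, so use pulsed-field or capillary sizing if you need a real length.

If everything still smears in a cool tank, suspect something shared, most likely contaminated loading dye or water, or a bad buffer stock. Replace those, use fresh ladder and lambda aliquots, and borrow another tank if necessary.

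If only your prep smears, there are two possibilities. Some Streptomyces, including S. lividans, have phosphorothioate-modified DNA that is cleaved during electrophoresis in Tris buffers, even though it is intact in the tube. Adding 50 to 100 µM thiourea to the running buffer usually prevents this. Otherwise, test for nuclease carryover by holding an aliquot in restriction buffer at 37°C for an hour and running it beside an untreated one. If it gets worse, extract again with a thorough proteinase K and SDS digestion and store the DNA in TE.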